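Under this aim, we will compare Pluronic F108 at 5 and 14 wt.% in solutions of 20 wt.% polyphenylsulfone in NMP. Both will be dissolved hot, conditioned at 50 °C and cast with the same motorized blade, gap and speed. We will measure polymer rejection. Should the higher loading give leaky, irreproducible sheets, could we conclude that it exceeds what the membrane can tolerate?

Reviewer's comment. Uneven drawing is the customary explanation for erratic sheets, but the motorized blade makes it unlikely. I am more troubled by applying one warm treatment across very different compositions. In blends that demix on heating, extra additive can lower the separation temperature, so identical handling may leave samples in different phase states.

The 14 wt.% solution might reach the blade already separated. Defects caused by preparation would then be charged to the loading itself.

For F108 this is a suspicion, drawn from its relative F127. At 10–15 wt.% in the same base solution, F127 gives two phases from 20 °C to about 200 °C, and no warm conditioning clears them. Cooling to about −16 °C and returning just to ambient does, with demixing delayed long enough for casting.

Please examine sealed aliquots of both F108 solutions at 50 °C, at room temperature, and after overnight chilling and unheated recovery. If chilling is what clears the richer one, make it the final treatment for both, confirm transparency and smooth flow, and cast without delay at 20–25 °C before attributing any leaks to loading.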